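Keeping newly emerged fruit flies in cold, short days is meant to hold their ovaries dormant. Yolk does become scarce at about three weeks, but it then returns under unchanged conditions, probably as the arrest wears off. An investigator who waits longer for a cleaner result gets a weaker one.

Daily changes of a kinase inhibitor are likewise meant to keep its target suppressed in zebrafish larvae. Within days the target's phosphorylation can nevertheless recover, possibly through feedback. In each case, faithfully maintaining the input fails to preserve the output.

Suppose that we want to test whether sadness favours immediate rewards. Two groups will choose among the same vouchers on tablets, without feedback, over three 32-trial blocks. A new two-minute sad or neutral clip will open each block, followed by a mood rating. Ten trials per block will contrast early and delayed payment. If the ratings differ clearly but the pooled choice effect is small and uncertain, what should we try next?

The design relies on topping up a treatment, and a system already exposed often answers more feebly than a fresh one. Clips stand in for cold or inhibitor, and impatience for the response that escapes. Twenty of our thirty informative trials come after a top-up, so we may be underestimating sadness. Adding a fourth clip and block would probably dilute the estimate further.

The timing has to come from knowledge of mood tasks, because the flies' slow onset doesn't carry over. The choice effect is strongest after the first induction and can roughly halve with each block, even while ratings respond undiminished. The reason is unknown. An even spread may thus lose a third to a half of the effect. Plot the choice difference by block, then run new participants with all thirty critical trials first, provided that two fillers suffice. Otherwise, put the overflow at the start of block two. Preregister the first-block contrast.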